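A filter designed around textbook positives makes its mistakes among the unusual ones. In nanopore methylation sequencing, analysts discard uncertain calls, then demand a minimum number per site. Average coverage hardly moves, yet many promoter sites disappear, probably because they look ambiguous in almost every read.

In single-cell sequencing, a deletion may be accepted only if every read from one parental chromosome shows it. Alignment errors make the odd read look normal, so insisting on unanimity throws out many real deletions.

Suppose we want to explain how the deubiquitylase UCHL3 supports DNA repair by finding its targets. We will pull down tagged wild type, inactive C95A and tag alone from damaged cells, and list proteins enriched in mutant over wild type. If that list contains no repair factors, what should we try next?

Look at the condition for getting listed: it assumes that all true cases behave alike, so exceptions vanish together. Targets that the mutant cannot hold are our missing promoters, and we might wrongly decide that UCHL3 has no repair substrates.

Deletion callers can tolerate one stray read, but a little tolerance won't help us. C95A loses the repair factor Ku80, which wild type binds and deubiquitylates in vitro. Free ubiquitin probably blocks the mutant.

So reanalyse the same data as wild type against tag, at twofold enrichment and a 5% false discovery rate. Keep the proteins absent from the mutant, confirm their binding by endogenous immunoprecipitation, and test whether recombinant enzyme removes their ubiquitin.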